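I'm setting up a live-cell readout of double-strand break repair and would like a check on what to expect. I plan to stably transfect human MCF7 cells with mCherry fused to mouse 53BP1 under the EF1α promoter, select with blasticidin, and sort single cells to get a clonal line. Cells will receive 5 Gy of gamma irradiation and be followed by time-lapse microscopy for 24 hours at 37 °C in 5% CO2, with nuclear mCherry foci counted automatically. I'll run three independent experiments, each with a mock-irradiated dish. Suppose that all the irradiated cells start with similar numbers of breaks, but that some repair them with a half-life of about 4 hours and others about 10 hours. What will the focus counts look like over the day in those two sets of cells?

Both sets should rise quickly to a similar peak, probably several dozen resolvable foci per nucleus within roughly the first hour, and then separate. The 4-hour cells will be close to background by the end of the day, while the 10-hour cells will still hold about a fifth of their induced foci.

For simple exponential repair, the approximate percentages of induced foci remaining are as follows.

| Hours after peak | 4-hour half-life | 10-hour half-life |
|---|---|---|
| 0 | 100% | 100% |
| 4 | 50% | 76% |
| 8 | 25% | 57% |
| 12 | 13% | 44% |
| 23 | 2% | 20% |

The peaks match because the cells start with similar damage and 53BP1 arrives within minutes, much faster than either set repairs. Counts will be lower than the true number of breaks, since neighbouring breaks can appear as one focus. The absolute gap between the sets should be widest around 9 hours after the peak. Mock-irradiated cells should stay roughly level, typically with a few foci each.

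Could a tagged mouse protein form spots unrelated to breaks in human cells? To obscure your result, such spots would have to be numerous or change substantially over the day. That is unlikely, because the Tudor and ubiquitin-binding regions that recruit 53BP1 are well conserved, as are the histone marks they recognise, and mCherry is monomeric. A clonal line also keeps expression fairly uniform. Any constitutive aggregates would appear before irradiation and in the mock dishes, adding a baseline to both sets without creating a radiation-induced rise and fall.

Fit each cell from its peak onwards to an exponential plus a baseline guided by the mock counts. After subtracting that baseline, a semilog plot should show two roughly straight lines, with the fast cells falling 2.5 times as steeply.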